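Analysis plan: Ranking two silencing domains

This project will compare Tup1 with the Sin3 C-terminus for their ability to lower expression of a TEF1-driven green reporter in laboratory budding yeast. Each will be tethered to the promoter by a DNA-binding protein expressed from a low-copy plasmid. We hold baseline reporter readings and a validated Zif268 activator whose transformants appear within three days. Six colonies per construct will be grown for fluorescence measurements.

The natural first choice is to reuse Zif268, but tolerance of an activator does not predict tolerance of a repressor. With either domain attached, Zif268 can stop colonies from reaching pickable size even at moderate expression, probably through off-target silencing, which would leave nothing to rank. We will fuse both domains to nuclear-targeted TetR, which supports repression with normal colony growth, and place four tet operators in the reporter promoter. Since the growth evidence is sparse, we will verify colony formation beside empty vector before comparing each fusion with the modified reporter alone.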